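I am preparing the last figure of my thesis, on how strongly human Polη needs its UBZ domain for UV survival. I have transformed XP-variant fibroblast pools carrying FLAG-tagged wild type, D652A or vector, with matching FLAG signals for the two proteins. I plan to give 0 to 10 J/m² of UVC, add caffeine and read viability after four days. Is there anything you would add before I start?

Add Polη 1–511 with a C-terminal nuclear localization signal. It lacks the UBZ yet rescues considerably, whereas UBZ point mutants can reach chromatin poorly and fare much worse, overstating the need for ubiquitin binding. Include a full-length PIP2 mutant, since that PCNA-binding box is deleted too, and probe chromatin fractions for FLAG before and after UV. Should D652A prove depleted and less protective than the truncation, base your figure's conclusion on the truncation versus the PIP2 mutant. Expect a partial requirement, and mention that the deleted tail has other functions.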